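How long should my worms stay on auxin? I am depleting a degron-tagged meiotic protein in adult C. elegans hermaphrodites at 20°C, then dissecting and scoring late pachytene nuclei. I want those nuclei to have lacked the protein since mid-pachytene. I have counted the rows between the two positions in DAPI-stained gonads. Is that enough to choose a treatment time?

You also need to know where those rows lie, because nuclei decelerate. Counting back from the end of pachytene, they move about 0.79 rows per hour between rows 20 and 12, then about 0.57, compared with 1.2 on leaving the transition zone. Use:

Hours = mid-pachytene rows ÷ 0.79 + late pachytene rows ÷ 0.57 + depletion lag.

Six rows in each region take about 18 hours before adding the lag. The usual hour per row would give 12, a third too short. These rates are approximate, so ideally check yours by tracking a photoconverted Dendra2-H2B band through that stretch.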